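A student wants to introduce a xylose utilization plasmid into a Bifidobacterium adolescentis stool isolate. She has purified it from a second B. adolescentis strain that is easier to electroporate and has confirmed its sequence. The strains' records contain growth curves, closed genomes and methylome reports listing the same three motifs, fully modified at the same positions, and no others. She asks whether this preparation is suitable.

A plasmid carries its last host's methylation. Its survival then depends on which sites the recipient's enzymes find unprotected and, probably, which foreign marks they attack. Mismatched donors, even within a species, can therefore do worse than unmethylated DNA, which makes dam⁻ dcm⁻ E. coli the default when patterns are unknown.

Here the methylomes are identical. The plasmid thus bears the marks that protect the recipient's own chromosome, with no foreign ones. It follows that she should use her preparation as planned, starting with 250 ng per 100 µL of cells.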